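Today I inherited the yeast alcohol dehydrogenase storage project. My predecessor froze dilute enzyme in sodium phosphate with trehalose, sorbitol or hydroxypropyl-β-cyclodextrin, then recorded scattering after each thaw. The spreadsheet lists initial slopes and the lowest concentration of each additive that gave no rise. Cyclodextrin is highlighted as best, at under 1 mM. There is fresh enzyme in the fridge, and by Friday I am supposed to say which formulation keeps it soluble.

I need to spin thawed samples and measure what stays in the supernatant. Loss is 1 − A/A₀, with A the protein absorbance left after centrifugation and A₀ the value for enzyme that was never frozen. Whichever formulation takes that to zero gets my recommendation. I will book the ultracentrifuge, since our benchtop model might leave aggregates suspended.

The slopes cannot settle this. They mostly tell me whether the largest particles were still growing after the thaw. A tube full of precipitate that had stopped growing would earn the same highlight as a tube of rescued enzyme, so the true order of the additives could be different.

My new series should run from 0.1 mM to roughly 100 mM for cyclodextrin, and to several hundred for the other two. The low dose might help, but I have no recovery data either way.

While those freeze, I will search the earliest intensity-weighted distributions for a motionless micron-sized peak. Afterwards I will check the winner's oligomeric state by sedimentation velocity and report activity as untested.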